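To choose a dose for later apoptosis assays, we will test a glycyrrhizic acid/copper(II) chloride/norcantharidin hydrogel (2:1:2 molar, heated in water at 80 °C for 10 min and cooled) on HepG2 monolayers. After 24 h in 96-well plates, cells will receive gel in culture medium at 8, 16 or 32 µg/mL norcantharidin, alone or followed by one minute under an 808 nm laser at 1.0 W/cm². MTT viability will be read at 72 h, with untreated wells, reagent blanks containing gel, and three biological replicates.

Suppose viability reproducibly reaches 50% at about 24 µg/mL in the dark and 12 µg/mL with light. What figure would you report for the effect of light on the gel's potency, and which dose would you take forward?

MTT dose-response testing was developed for soluble drugs that dilute evenly and leave the dye chemistry alone. A copper hydrogel needs checking on both counts.

Persistent gel lumps would make the delivered dose uncertain. However, 24 µg/mL norcantharidin is about 140 µM, implying 70 µM copper and only about 0.01% glycyrrhizic acid, far below ordinary gelling concentrations. The cells should therefore meet dissolved components or small aggregates. A well-mixed dilution gives a usable nominal dose, although it says little about an intact gel depot.

Copper can also bind formazan and alter its absorbance, which cell-free blanks would miss because they contain almost no formazan. Replacing the treatment medium before adding MTT removes most of that copper. Both arms also receive equal copper at each dose, so interference is unlikely to create a twofold separation.

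Finally, the laser might injure cells independently. Water and cells absorb weakly at 808 nm, so one minute is unlikely to cause the substantial killing needed to explain this shift. Irradiated wells without gel would confirm that.

The figure to report is an approximately twofold increase in potency with light, with the 72 h MTT IC50 falling from about 24 to 12 µg/mL norcantharidin equivalents. Both values are interpolated within the tested range, and neither establishes a photothermal mechanism. Take 12 µg/mL forward, with and without irradiation, alongside untreated and laser-only controls. Add 24 µg/mL in the dark if a comparison at equal loss of viability is wanted.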